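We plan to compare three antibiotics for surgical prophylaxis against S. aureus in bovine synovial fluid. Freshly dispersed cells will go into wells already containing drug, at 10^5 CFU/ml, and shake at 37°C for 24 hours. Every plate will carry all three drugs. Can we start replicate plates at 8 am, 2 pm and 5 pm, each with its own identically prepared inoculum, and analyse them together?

Batch variation might seem the obstacle, but every plate carries all three drugs, so comparisons stay within batches. Staggered treatment does raise another question, because specimens that keep developing while they wait reach treatment in different states. In shaken synovial fluid, S. aureus can form 5–30 µm aggregates in about six hours and visible clumps by nine, and these may respond differently. Labs' findings vary, so if you ever study established aggregates, check your timing, dose by size and test both sizes before generalising.

That problem needs time in the fluid before the drug arrives, and your cells have none. The evening plate meets its antibiotics in the same dispersed state as the morning plate, which suits a model of prophylaxis. Keep your schedule, read each plate 24 hours after its own start, and analyse them together with plate as a blocking factor.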